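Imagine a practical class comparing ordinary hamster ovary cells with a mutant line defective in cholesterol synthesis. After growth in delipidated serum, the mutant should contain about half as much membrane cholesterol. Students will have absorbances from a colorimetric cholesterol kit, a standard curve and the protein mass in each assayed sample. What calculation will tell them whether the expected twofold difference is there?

Absorbance rises linearly with cholesterol mass m, giving A = b + km, where standards supply b and k. Dividing by protein mass P corrects for sample size: C = (A − b)/(kP).

C alone can miss an effect of mild cyclodextrin, which in N2a cells can displace membrane proteins and reduce other lipids' shares without visibly lowering C. That finding differs between labs, so cyclodextrin users should check their cells. Here the question is a genetic halving of C itself, which the kit readily resolves.

Calculate C(mutant)/C(parent), and accept the difference if replicates center near 0.5.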